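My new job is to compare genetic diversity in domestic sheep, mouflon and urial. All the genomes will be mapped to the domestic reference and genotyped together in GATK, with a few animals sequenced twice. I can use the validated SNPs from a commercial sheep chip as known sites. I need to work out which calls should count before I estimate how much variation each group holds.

Feeding the chip list straight into variant recalibration is tempting, but success on a chip doesn't guarantee a good call in our reads. In tomato, hard-filtering the training markers and nudging up their prior makes the contested SNPs agree better with a deeply sequenced, hard-filtered benchmark. For sheep, that gives me a starting point to test.

I'll look up the chip sites in our raw joint calls and remove any with QD < 2, FS > 60, MQ < 40 or SOR > 3. The survivors become training and truth, with a 95% prior, roughly Phred 13. Then I'll score the unfiltered callset and cut at 99.9% sensitivity.

Losing real urial variants would distort my comparison, and cleaning might do that. So I need a second run that differs only in using every chip site. I'll measure duplicate concordance for its additional SNPs against shared SNPs matched for frequency and missingness. If they are many and equally concordant, I'll validate a handful from the wild animals and restore the extras if those hold up. If they are few or less concordant, I'll report diversity from the cleaned run.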